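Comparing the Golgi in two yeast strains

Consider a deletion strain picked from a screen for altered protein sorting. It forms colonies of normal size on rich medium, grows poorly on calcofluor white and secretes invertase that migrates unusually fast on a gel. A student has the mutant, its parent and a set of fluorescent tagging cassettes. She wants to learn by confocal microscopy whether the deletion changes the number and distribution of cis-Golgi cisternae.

The most important decision is to choose a marker outside the damaged pathway. The customary markers, Anp1 and Mnn9, are mannosyltransferase subunits and can fail twice over. A bulky tag probably weakens them slightly, which an impaired cell may not tolerate even when it otherwise grows normally. They also depend on retrograde transport, so a recycling defect can drain them from cisternae that are still present. A smaller tag does nothing about this second problem.

Work through the following steps, finishing the first three before buying primers.

1. Write down the known defects. Here, calcofluor sensitivity and fast-migrating invertase suggest a weak wall and underglycosylation. Zymolyase sensitivity or a thin mannoprotein layer would give the same warning.
2. Strike out every candidate in that pathway. This includes Vrg4, which delivers GDP-mannose to the enzymes.
3. Favour a remaining protein that has been tagged in the mutant before. In ecm9Δ, where both problems arise, the starting choice is the Golgi membrane protein Yol107w with C-terminal 3×EGFP. In a new mutant it is only a candidate. Sec7 cannot substitute, because it marks the late Golgi.
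4. Transform mutant and parent side by side, including SEC7 as a control locus. If the candidate alone fails, in the mutant alone, suspect a genetic interaction and choose another. Occasional colonies may carry suppressors or truncated tags. To test lethality, tag a heterozygous diploid and dissect tetrads.
5. Establish the compartment by colocalization with Anp1 in the parent. In both strains, compare the marker with Sec7 and quantify total and punctate fluorescence. Then count cisternae, and check that reintroducing the gene reverses any change.

This advice rests on a single deletion in one background, with lethality inferred from failed strain construction. How often other mutants behave this way is unknown. Yol107w's cis specificity, and the brightness and tolerability of a red version, need checking. Where glycosylation and recycling are intact, Anp1 and Mnn9 remain suitable.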